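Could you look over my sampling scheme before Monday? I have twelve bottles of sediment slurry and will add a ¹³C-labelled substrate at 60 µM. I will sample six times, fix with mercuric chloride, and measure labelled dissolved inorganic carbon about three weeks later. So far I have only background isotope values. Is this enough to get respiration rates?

Your scheme needs one addition, because even generous mercury doses can leave cells respiring leftover label in storage. At every sampling, including zero, immediately freeze an unpoisoned portion, then measure its remaining labelled substrate. Multiply the loss since the start by the number of labelled carbons per molecule. That is the most excess ¹³C the matching vial could have held when collected. Drop and report vials exceeding it beyond combined measurement error. Lower values are expected, since cells also retain carbon, so passing does not rule out a small storage effect.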